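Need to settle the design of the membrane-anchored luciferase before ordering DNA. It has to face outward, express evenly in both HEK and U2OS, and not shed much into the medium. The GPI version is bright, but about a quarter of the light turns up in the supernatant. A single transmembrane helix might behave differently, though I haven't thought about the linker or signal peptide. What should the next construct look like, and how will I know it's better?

I'll use an Ig kappa signal peptide, an HA tag, the luciferase, a flexible glycine/serine linker of 10 to 15 residues, and the PDGF receptor beta transmembrane helix with a short cytoplasmic tail. That is essentially the established pDisplay layout, and it avoids phospholipase release of the GPI anchor. I'll remove the GPI signal completely and avoid a long stalk, which invites proteases. For even expression, I'll make stable pools with an EF1 alpha promoter and sort a narrow band of surface HA.

To compare it with the GPI version in both lines, I'll wash, add fresh medium, and sample immediately and at one and four hours. After spinning out cells, I'll calculate supernatant light as a fraction of the total, reading everything in matched medium. Under about 5% over my assay's duration is a reasonable target, even at some cost in brightness. HA flow cytometry on intact cells will show orientation and uniformity, while staining with and without permeabilisation will reveal protein trapped inside.

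Before ordering, it's worth spinning the current supernatant at 300 g, then 100,000 g. Light in the first pellet means loose cells and calls for gentler handling, light in the second means vesicles and favours lower expression, and whatever stays soluble suggests cleavage or failed anchoring. If the new construct also sheds soluble enzyme, I'll shorten the linker or try a CD8 alpha helix.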